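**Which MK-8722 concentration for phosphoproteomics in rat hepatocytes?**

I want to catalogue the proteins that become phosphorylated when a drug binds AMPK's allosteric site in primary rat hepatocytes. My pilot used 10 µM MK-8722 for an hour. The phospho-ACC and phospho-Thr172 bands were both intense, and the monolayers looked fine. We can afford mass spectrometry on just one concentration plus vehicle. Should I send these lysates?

**Best answer**

Hold them until you have tried lower doses. At 10 µM, MK-8722 can impair mitochondria and raise AMP, which activates AMPK by a second route. Your catalogue could therefore include energy-stress responses, even with healthy-looking monolayers. AMP can contribute substantially at just a few micromolar.

Treat hepatocytes with 0.1, 0.3, 1, 3 and 10 µM for an hour in your usual medium, alongside vehicle and phenformin as a stress control. Blot for phospho-ACC, phospho-raptor and phospho-Thr172. Send the lowest dose that strongly phosphorylates both substrates while leaving Thr172 close to vehicle. Allosteric activation needs no increase in that band. If you cannot titrate, use about 1 µM.

Your intense Thr172 signal is a warning, although it could also reflect the drug shielding that site from phosphatases. Measuring oxygen consumption would show whether respiration is suffering. That check is worthwhile because these dose guidelines rest on short treatments in few cell types. An AMPK knockout won't settle the matter, since it removes both routes together.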